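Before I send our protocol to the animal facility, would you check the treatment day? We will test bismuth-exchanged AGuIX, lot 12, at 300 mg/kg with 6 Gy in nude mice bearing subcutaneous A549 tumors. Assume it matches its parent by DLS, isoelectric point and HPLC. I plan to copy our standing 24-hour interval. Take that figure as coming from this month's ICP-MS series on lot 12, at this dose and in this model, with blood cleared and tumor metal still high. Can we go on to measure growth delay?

Yes, go ahead at 24 hours. Copying an interval causes trouble when it was measured on a parent particle and is then applied to a modified one. A metal-exchanged polysiloxane can look identical on those three tests and still stay much longer in mouse blood and tumor. Your interval comes from lot 12 itself, at the dose and in the model you will treat. Whatever the exchange did to the particle is already reflected in those curves.

Run it as an ordinary growth delay experiment.

1. Implant the tumors and let them reach your usual treatment volume. Set group sizes from the variability of this model and the smallest delay you care about.
2. Randomize by tumor volume into vehicle, particle alone, vehicle with radiation, and particle with radiation. These four groups let you separate sensitization from any effect of the particle by itself.
3. Prepare lot 12 in the usual way and inject 300 mg/kg intravenously. Give the vehicle groups an equal volume, and stagger injections to follow the order of the irradiator queue.
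4. The next day, anesthetize each mouse, shield the body and deliver 6 Gy to the tumor. Give the unirradiated groups the same anesthesia and handling.
5. Have someone blind to the groups take caliper readings and body weights two or three times a week, following your approved humane endpoints. Calculate volume as length times width squared, divided by two.
6. Compare the time taken to reach a prespecified volume. The contrast of interest is how much delay radiation adds with the particle, relative to how much it adds with vehicle.

Submit the protocol as planned, with lot 12 injected one morning and each mouse irradiated at the same time the following morning.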